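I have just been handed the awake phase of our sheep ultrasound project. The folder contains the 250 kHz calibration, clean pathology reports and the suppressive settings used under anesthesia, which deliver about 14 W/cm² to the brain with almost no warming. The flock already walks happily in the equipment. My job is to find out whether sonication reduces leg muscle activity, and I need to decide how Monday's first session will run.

An anesthetized sheep cannot show me what would bother it awake. Despite the clean pathology, most of mine may shake their heads or jump at this setting. Before recording, I will give each a ten-second exposure, lowering the intensity and repeating until she ignores it. I expect to land around 5 W/cm² in situ, roughly a third, though that guide is thinly supported. I will log her dose, match it in off-target controls, and check that her electromyogram still shows a small, reversible dip on the opposite side.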